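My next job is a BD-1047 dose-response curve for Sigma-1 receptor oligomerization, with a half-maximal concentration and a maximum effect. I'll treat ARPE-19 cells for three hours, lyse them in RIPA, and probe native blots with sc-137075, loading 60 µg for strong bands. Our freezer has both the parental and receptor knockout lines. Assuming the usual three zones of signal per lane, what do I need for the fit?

The fit can only be as good as the y-values, so I have to define those first. My instinct would be to pool the top and middle zones as oligomer. At this load, though, the top zone in these lysates is background that survives knockout of the receptor, despite the antibody's clean SDS-PAGE band. Pooling would raise my baseline and compress the apparent drug effect, and the curve could still look perfectly smooth.

Before the full series, I'll run parental and knockout lysates, each with vehicle and 2 µM BD-1047, on one native gel at 60 µg. On an unsaturated image, I expect the top to remain in the knockout and the other two zones to go. Only zones that go will enter the calculation. In parental cells, the drug should move signal from lower to middle.

For every dose, I'll then take middle intensity O and lower intensity P from the same lane. I'll fit O/(O + P) against log concentration and read the midpoint and plateau from that curve.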